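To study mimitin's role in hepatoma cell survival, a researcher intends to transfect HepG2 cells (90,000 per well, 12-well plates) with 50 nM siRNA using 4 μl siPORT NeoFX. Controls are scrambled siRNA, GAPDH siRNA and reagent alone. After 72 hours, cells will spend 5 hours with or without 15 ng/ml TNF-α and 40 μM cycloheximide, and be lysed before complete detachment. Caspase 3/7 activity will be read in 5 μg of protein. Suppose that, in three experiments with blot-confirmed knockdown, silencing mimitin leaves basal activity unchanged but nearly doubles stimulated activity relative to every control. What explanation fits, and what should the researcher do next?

The amounts look comfortable. Your 90,000 cells should become a few hundred thousand by 72 hours, giving roughly 50–100 μg of protein against the 5 μg needed. TNF-α is about 0.3 nM as trimer, and cycloheximide is about 11 μg/ml, enough to suppress most translation. Neither should run out in five hours.

Could nonspecific rupture explain the difference? Necrotic cells generally leak their contents without strongly activating caspases 3 and 7, so necrosis would tend to lower the signal. To manufacture a doubling, it would have to remove about half the activity from every control while sparing the knockdown. The shared transfection conditions and unchanged basal activity make that unlikely. Losing detached apoptotic cells poses a similar problem, but you lyse early, and greater loss from the more sensitive culture would understate your effect. Saturation of the assay would also compress the difference.

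The more substantial uncertainty is sequence-specific off-target silencing. At 50 nM, an siRNA can partly suppress other transcripts, and this treatment is sensitive to the levels of survival proteins such as c-FLIP and Mcl-1. Scrambled and GAPDH siRNAs cannot test that, and the blot only confirms that the intended target fell. Nothing points to it here, but it is common enough to address next.

The best explanation is that mimitin restrains apoptosis induced by TNF-α and cycloheximide, so its loss sensitises the cells without itself triggering caspase activation. I would confirm this with a second, non-overlapping siRNA at a lower dose and rescue with siRNA-resistant mimitin. Then run an annexin V and membrane-integrity time course, including floating cells, to see whether more cells die or they simply die sooner. Comparing caspase 8 activation with cytochrome c release would help locate the effect, given mimitin's role in mitochondrial complex I assembly.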